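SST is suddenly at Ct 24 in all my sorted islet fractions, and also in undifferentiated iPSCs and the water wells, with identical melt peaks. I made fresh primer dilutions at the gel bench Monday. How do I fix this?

This is almost certainly SST amplicon carryover, most likely picked up in Monday's primer dilutions at the gel bench. The same Ct in water and every sample points to a shared reagent. Primer dimer is unlikely if the melt peak matches your earlier genuine SST product.

Discard those dilutions and the water used to make them. Clean your setup area and racks with fresh 10% bleach, leave it for ten minutes, and rinse with water, since ethanol won't destroy DNA. Remake the primers in a pre-PCR area with unopened water, filter tips and pipettes that have never handled PCR products.

Before using more samples, run triplicate water controls with the new dilutions and fresh master mix, plus one known positive cDNA. Blank water wells and a normal positive mean you're ready. If the water still amplifies, reorder the primers, and I'd order now if you opened the stocks at the gel bench. If only the iPSCs stay strongly positive, remake the cDNA with clean reagents and include no-RT controls. Should contamination persist, move to primers outside the old amplicon.

Repeat all SST measurements since Monday, because this background can't be reliably subtracted, and check any other primers diluted that day. A dUTP/UNG mix helps prevent recurrences, though it won't remove existing product made without dUTP.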